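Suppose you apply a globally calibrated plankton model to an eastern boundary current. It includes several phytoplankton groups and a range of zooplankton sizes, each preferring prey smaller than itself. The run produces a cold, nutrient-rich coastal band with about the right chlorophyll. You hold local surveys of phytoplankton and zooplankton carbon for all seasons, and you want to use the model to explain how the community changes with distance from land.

**1. Can you assume that the green coastal band consists of diatoms, and what should you inspect first?**

No. Very different communities can yield similar chlorophyll. Plot biomass by group, then inspect the grazing refuge, the rule that reduces feeding when prey are sparse. If it is identical for all grazers, tiny phytoplankton can dominate even in freshly upwelled water, leaving diatoms the least abundant group. Small cells already have the advantage in nutrient uptake, and equal shelter from grazing probably removes the main check on them.

**2. How should you rewrite the grazing term?**

The decisive change is a feeding threshold that grows with the grazer. Small grazers then hold small cells down, while large cells can build up before their consumers begin eating.

First obtain F for each grazer by weighting every prey's biomass by size preference and summing. Next calculate its threshold, T = a·V^0.27 mmol C/m³, from its volume V in µm³. Begin with a = 0.012, so that a grazer of 10³ µm³ stops feeding near 0.08 and one of 10⁶ µm³ stops near 0.5. Find the surplus, X = max(F − T, 0). Finally, distribute among its prey a specific ingestion of gmax·X/(X + k)·(1 − exp(−ΛX)), where gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C.

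Do this ahead of other calibration. Expect little benefit from wider prey preferences or a different uniform threshold.

**3. How would you decide whether to trust the result?**

Run a = 0.012, a = 0.025 and a uniform-threshold control with all other settings equal. Compare each with the surveys for inshore-to-offshore group biomass, seasonal succession and zooplankton carbon divided by phytoplankton carbon. The larger coefficient shifts biomass toward larger organisms, while the smaller agrees better with scarce feeding data.

These checks matter because the relationship is experimentally unconfirmed and its generality is unknown. It requires size-resolved grazers, may lower zooplankton richness and may not sustain the biggest diatoms. Prey switching and other zooplankton mortality terms remain untested alternatives.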